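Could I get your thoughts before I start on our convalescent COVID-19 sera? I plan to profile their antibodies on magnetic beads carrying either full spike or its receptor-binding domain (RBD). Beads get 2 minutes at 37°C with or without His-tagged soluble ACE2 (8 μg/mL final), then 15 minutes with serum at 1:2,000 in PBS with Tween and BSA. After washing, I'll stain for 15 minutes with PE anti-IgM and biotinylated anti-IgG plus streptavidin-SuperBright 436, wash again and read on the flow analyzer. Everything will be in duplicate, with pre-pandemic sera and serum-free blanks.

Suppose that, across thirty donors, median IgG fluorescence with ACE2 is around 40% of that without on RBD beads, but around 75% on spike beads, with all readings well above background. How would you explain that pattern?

The two beads present different sets of epitopes. On isolated RBD, bound ACE2 obstructs a substantial share of the available surface. Full spike also offers the N-terminal domain and S2, where antibodies can bind regardless of ACE2.

Could ACE2 instead lower the signal nonspecifically, by coating beads or disturbing detection? At 8 μg/mL it is a minor addition to a typical BSA buffer, it has no Fc to attract anti-IgG, and unbound protein is washed away before staining. Even if the entire 25% loss on spike were an artefact shared by both beads, RBD would still show a further 47% reduction (0.40/0.75). General interference is therefore unlikely and would not explain the difference.

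Incomplete occupancy is more plausible. Your ACE2 is roughly 90 nM, above its usual dissociation constant of tens of nanomolar or less, but two minutes may not reach equilibrium, and RBDs in the down position on spike are less accessible. ACE2 remains present with the dilute serum, so substantial competition is expected. These effects could shift the percentages, but would not create blocking where there was none.

I would read the pattern as specific competition. About 60% of the RBD IgG signal comes from antibodies binding at or near the ACE2 site, whereas only about 25% of the spike signal is blocked, mainly because much of it comes from epitopes elsewhere. That suggests potentially neutralizing antibodies within a broader anti-spike response, although these percentages describe binding under your conditions and are not neutralization titres.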